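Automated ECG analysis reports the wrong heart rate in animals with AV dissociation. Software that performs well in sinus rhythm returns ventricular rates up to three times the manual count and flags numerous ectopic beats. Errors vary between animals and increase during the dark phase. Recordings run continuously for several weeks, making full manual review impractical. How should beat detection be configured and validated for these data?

The software is most likely counting dissociated P waves as beats, and sometimes T waves too. The atria can run at two to three times the escape rate, and the false short intervals then get labeled ectopic. Lead position explains the differences between animals, while movement and faster sinus rates explain the nights.

1. Overlay detection marks on a few bad segments. Extra marks at the atrial rate are P waves, marks at a fixed delay after QRS are T waves, and irregular bursts are muscle noise.
2. Build QRS templates for each animal from day and night recordings, including each escape morphology and beats with superimposed P waves. Use slope and shape as well as amplitude, and set a threshold floor above P height so that automatic gain cannot find P waves during pauses.
3. For rats, start with a detection bandpass near 10 to 100 Hz and a refractory period of 80 to 100 ms. Much longer blanking hides real tachyarrhythmias. Lower the minimum permitted rate below the slowest escape rhythm, and disable missed-beat searchback and PR-based classification.
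4. Exclude noisy segments, and report the percentage lost by light phase, since exclusion favors resting data.
5. Annotate about ten random one-minute strips per animal, spanning both phases and early and late weeks. Tune on half and test on the rest, beat by beat. Reasonable targets are sensitivity and positive predictive value above 98 percent, and rate within 5 percent, in each animal and phase.
6. Lock the settings and reprocess. Review abrupt rate jumps, long pauses, ectopic runs and a small weekly random sample. A sustained faster rate with a fixed PR interval may be real recovery of conduction.

Where P and QRS remain inseparable, try another lead or a wavelet detector, or manually count scheduled strips. In future implants, check that QRS clearly exceeds P before securing the leads.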